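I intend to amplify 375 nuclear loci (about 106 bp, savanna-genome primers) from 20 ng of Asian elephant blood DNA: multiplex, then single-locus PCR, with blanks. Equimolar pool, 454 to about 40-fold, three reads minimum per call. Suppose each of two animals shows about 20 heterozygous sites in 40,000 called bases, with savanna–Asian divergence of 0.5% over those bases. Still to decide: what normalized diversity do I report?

Each animal carries two copies of each autosomal locus, so its fraction of heterozygous sites estimates nucleotide diversity. Dividing by divergence over the same bases corrects for the mutation rate of these particular loci. This relies on both alleles reaching the reads.

Could PCR favour one allele often enough to hide many heterozygotes? Random dropout needs very few starting molecules. Here, 20 ng is roughly 3,000 diploid genomes, and blood DNA should be largely intact over such short targets, so both alleles enter the multiplex in thousands of copies.

Systematic dropout mainly needs a heterozygous site under a primer. Fixed differences from the savanna sequence affect both alleles equally. With roughly 40 to 50 primer bases per locus and heterozygosity near 0.0005, only about 2% of loci would carry such a site in a given animal, and only some of those mismatches would suppress amplification. The expected loss is a few percent at most.

Read sampling could miss an allele at the three-read minimum, but at about 40-fold coverage most called bases should be well above that. These losses are small beside the counting error, so no correction is warranted.

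Heterozygosity is 20/40,000 = 0.0005 per site, or 0.05%, in each animal. Divergence is 0.005, equivalent to about 200 differences. The ratio is 0.0005/0.005 = 0.10.

About 40 heterozygous calls give a counting error of roughly 16%, and 200 differences add roughly 7%, for a combined error near 17%. Shared and linked sites will raise this somewhat, so the final interval should come from resampling loci.

I will report a normalized diversity of 0.10, with a rough standard error of 0.02, alongside the raw heterozygosity of 0.05% and divergence of 0.5%.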